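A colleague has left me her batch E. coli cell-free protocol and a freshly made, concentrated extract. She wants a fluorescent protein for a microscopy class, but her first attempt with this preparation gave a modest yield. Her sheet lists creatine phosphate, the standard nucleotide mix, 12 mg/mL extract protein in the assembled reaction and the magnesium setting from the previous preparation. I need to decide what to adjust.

I'll titrate magnesium first, in 2 mM steps on either side of her setting, because its optimum often moves between preparations. The word "concentrated" made me consider the nucleotides. When final extract protein is well above 10–20 mg/mL, their optimum rises, and two to three times the usual amount can recover much of the lost yield. But her assembled reaction contains 12 mg/mL, an ordinary level at which extra nucleotides could inhibit. I'll keep the standard mix, run her old extract as a control and use the best magnesium setting.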